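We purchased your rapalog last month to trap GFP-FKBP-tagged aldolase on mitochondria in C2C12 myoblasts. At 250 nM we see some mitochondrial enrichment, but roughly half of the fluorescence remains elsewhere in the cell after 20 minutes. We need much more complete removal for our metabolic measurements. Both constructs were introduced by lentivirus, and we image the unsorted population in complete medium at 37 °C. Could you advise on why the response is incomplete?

The most likely cause is too little mitochondrial FRB anchor for the amount of aldolase, especially in an unsorted population. Please compare individual cells: if those with dim GFP and abundant anchor clear best, capacity is limiting. Sort for high anchor and low GFP, or transduce again with more anchor virus.

If even those cells respond poorly, aldolase may be exchanging slowly from actin filaments, which it binds. Extend imaging to 60 to 90 minutes alongside GFP-FKBP alone at similar expression. If the control clears quickly while aldolase keeps accumulating, a longer preincubation should help. If aldolase stalls instead, test whether it can be freed from actin by adding 500 nM latrunculin A with the rapalog for 15 to 20 minutes, as a starting point. Then wash into rapalog medium and let actin recover. Give controls the same pulse, since disrupting actin can itself alter glycolysis.

If both respond poorly, try 500 nM and 1 µM rapalog from a fresh aliquot. Please also confirm that your anchor carries the FRB T2098L mutation, which AP21967-type rapalogs need for efficient binding.

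Before your metabolic measurements, bear in mind that untagged endogenous aldolase will remain cytosolic unless it forms tetramers with the tagged protein, so you would need to knock it out or tag the endogenous gene. Aldolase on the mitochondrial surface also still has access to its substrate and may remain active even after complete trapping. If your aim is to eliminate activity, a degron such as dTAG is the better approach. If you are testing localization, trapping is suitable, with rapalog-treated cells lacking the anchor as your control.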